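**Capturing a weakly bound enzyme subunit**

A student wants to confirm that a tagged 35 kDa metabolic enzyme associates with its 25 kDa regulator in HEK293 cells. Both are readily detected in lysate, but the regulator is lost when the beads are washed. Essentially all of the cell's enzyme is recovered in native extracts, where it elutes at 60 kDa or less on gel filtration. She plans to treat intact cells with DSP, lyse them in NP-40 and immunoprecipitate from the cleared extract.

Standard DSP doses can cause trouble when a bait belongs to a large RNA-protein assembly, as FMRP does. Crosslinking probably builds networks that are lost during clearing, and doses near 10 µM may be needed to keep such a bait soluble. This enzyme, however, is fully extractable and no larger than a simple heterodimer. It has no large assembly to be tied into, so the conventional 0.5–2 mM range is appropriate. Proceed with 1 mM.

1. Grow matched dishes of cells with and without the tagged enzyme. Reserve an additional tagged dish for treatment with solvent alone.
2. Let the DSP vial reach room temperature before opening it. Immediately before use, make a 50 mM solution, or 20.2 mg/mL, in dry DMSO.
3. Rinse the cells twice with PBS to remove amines from the medium, which would consume the reagent.
4. Dilute the stock 50-fold into PBS, cover the cells and leave them at room temperature for 30 minutes.
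5. Stop the reaction with a 15-minute incubation in 20 mM Tris, pH 7.5.
6. Extract on ice with 1% NP-40 in 25 mM Tris, pH 7.4, containing 150 mM NaCl, 1 mM EDTA and 5% glycerol. Leave out reducing agents, since they cleave DSP.
7. Clear the extract by centrifugation, set aside an input sample and incubate the remainder with beads directed against the tag.
8. Wash the beads, elute in reducing sample buffer and blot inputs and eluates for both proteins.

Read the blot in the usual way. The enzyme should be enriched in the eluate, and the regulator should be more abundant there than in the crosslinked control lacking tagged enzyme. The solvent-only dish shows how much DSP helped retention. Consistent recovery across three independent preparations supports association in cells, although it does not by itself prove direct contact.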